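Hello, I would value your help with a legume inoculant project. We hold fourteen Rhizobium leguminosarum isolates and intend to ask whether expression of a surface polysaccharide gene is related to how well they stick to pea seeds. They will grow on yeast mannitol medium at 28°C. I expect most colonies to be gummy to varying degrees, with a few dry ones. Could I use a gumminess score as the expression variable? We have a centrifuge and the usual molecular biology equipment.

Visible slime and gene expression are different quantities, and they can point in opposite directions. In E. coli K-12 mutants selected for poor pelleting, grown at 30°C in LB with glycerol, the slimiest strain has the lowest capsule gene expression in broth. Whether that carries over to your rhizobia is an open question. If it does, your scores would distort the relationship with seed adhesion.

1. Choose several isolates spanning the gummy range. Omit the dry ones, which can make the two measures seem to agree.

2. Grow them in yeast mannitol broth at 28°C, sampling growing and stationary cultures.

3. Spin 1 ml at 3,300 × g for 10 minutes and compare mid-depth turbidity with the starting value. Attached polymer keeps those E. coli cells suspended. If yours remain cloudy, retain the liquid, try a harder, longer spin, and verify recovery.

4. Measure your gene by quantitative reverse-transcription PCR, normalized to 16S rRNA and one reference isolate.

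If the orders agree, treat gumminess as a rough guide for these isolates and conditions. If they differ, use measured transcript levels in your adhesion analysis.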